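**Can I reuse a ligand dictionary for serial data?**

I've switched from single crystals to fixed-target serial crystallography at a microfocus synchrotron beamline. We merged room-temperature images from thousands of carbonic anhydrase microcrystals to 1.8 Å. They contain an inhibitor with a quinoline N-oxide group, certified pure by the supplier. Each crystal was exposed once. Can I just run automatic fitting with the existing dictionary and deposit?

**Best answer:** Use the dictionary once the map confirms its connectivity. In quinoline N-oxides, oxygen can end up on a ring carbon, with the 2-quinolone the likeliest result. The certificate covers the bottle, while your data come from irradiated crystals. Single exposures may reduce dose, but do not guarantee an unchanged ligand. Support for X-rays as the cause is thin, and I can't give you a rate for serial collection.

Calculate a difference map before placing any ligand or waters in the site. Set the ring's orientation from its shape and substituents, then ask which atom bears the oxygen. Look beyond nitrogen, because oxygen missing there may have moved about 2.6 Å. Automatic fitting can score well with that atom wrong.

If carbon looks plausible, give each isomer its own dictionary and run matching refinements. Judge nearby difference peaks, oxygen B-factors relative to the ring, and hydrogen-bond partners. Deposit what the density shows, and report what you added. Oxygen on nitrogen means your dictionary stands. If you cannot tell, use it and note the ambiguity.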